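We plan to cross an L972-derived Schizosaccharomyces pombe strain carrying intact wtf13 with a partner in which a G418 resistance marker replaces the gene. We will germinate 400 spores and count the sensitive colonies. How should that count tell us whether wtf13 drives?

Reading an even split as inactivity could dismiss a strong driver. Meiosis makes both classes equally, so if noncarriers survive at relative rate s, transmission is 1/(1 + s). Unsuppressed wtf13 gives nearly nine tenths, meaning s is roughly 1/8. However, some supposedly isogenic stocks carry wtf18-2, a spontaneous antidote-only allele that protects spores inheriting it. When both parents have it, every spore does, so s approaches 1 and transmission approaches one half. Before mating, therefore, sequence wtf13 and its closest antidote-only paralogs, including wtf18, in both actual parents, and delete wtf18-2 wherever you find it.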